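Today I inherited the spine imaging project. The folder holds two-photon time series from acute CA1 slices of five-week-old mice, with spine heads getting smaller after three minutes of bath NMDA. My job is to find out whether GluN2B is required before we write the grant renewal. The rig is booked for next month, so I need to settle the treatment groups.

My instinct is to grab Ro 25-6981, but what must I actually block? This shrinkage runs on agonist binding and the GluN2B tail, independently of ion flow. Allosteric inhibition could remove half the current, leave shrinkage untouched, and fool me into dismissing GluN2B.

I need competition at its glutamate site, so I'll use 2 µM conantokin-G, beginning 40 minutes ahead of recording and continuing throughout. I'll compare it with vehicle, mouse by mouse, 50–60 minutes after NMDA. Its selectivity isn't fully established, so I'll propose GluN2B deletion in the renewal.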